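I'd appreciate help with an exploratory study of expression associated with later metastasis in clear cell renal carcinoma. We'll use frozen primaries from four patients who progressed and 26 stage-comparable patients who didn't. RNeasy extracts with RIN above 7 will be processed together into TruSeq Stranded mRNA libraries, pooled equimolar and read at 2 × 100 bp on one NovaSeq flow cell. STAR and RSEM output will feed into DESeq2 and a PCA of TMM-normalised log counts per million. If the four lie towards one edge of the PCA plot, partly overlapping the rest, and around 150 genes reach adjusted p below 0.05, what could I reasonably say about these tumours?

Let's begin with what the counts respond to, which is each transcript's share of the RNA in a piece of tumour. That includes cancer cells, vessels, stroma and immune cells. A difference could therefore reflect altered cancer cells or a different cell mixture. Either could be associated with later metastasis, so this limits our mechanistic interpretation without erasing the finding. Histology and lineage markers can help us tell them apart.

Could depth or GC bias put the four at one edge? We would need a substantial technical difference that happened to track outcome. Here we have good RNA, joint library preparation, equimolar pooling and one flow cell, and normalisation handles ordinary depth differences. Residual GC effects should be small beside the biological variation between renal tumours. Unless the routine quality metrics single out those four, we have little reason to favour that explanation.

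Now let's imagine that expression has no relationship to progression. We would still see structure in the PCA, and four tumours could fall loosely towards one side. One or two unusual tumours could also generate a sizeable DESeq2 list, because its error estimates are approximate with so small a group. We can see how much this matters by checking the individual counts, dropping each progressor in turn, and comparing our 150 genes with the numbers obtained from shuffled labels. The PCA uses the same data, so it is not independent confirmation.

We could reasonably say that, in this cohort, primaries that later metastasised showed differential expression of about 150 candidate genes, with a suggestive shift in overall expression and incomplete separation from the others. That is a sound exploratory result, strongest for genes shared across all four. It does not yet establish a distinct subtype, a predictor or drivers of metastasis, and the next step is to test the candidates in an independent cohort.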